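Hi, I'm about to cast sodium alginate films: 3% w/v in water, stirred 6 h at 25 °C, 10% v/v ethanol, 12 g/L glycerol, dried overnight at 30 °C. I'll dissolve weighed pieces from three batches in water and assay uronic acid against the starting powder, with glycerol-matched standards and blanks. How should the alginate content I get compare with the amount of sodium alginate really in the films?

Let's follow the alginate from beaker to cuvette. Could we lose any while making the film? Stirring at 25 °C and drying at 30 °C might shorten a few chains, but the assay hydrolyses the polymer anyway, so only destruction of the uronic acid residues would count, and that is negligible here. The ethanol is too dilute to precipitate much and evaporates, and we add no calcium, so the pieces should redissolve completely.

Could the colour mislead us? Mannuronate and guluronate respond differently, but our standard is the same powder, so that cancels. Glycerol, at about 0.4 g per gram of powder, is covered by the matched standards and blanks.

Then we have the weighing basis. Alginate powder often holds roughly 10 to 15% water, so undried standards give us powder equivalents, which exceed dry polymer mass accordingly. Drying a separate portion gives us the conversion.

So we should expect the assay to match the real content within ordinary error, roughly 5%, with both expressed on the same moisture basis. The recipe gives about 71% alginate in the nonwater solids, and somewhat less per weighed piece because the film retains water. That lower figure reflects the film's composition and does not indicate lost alginate.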